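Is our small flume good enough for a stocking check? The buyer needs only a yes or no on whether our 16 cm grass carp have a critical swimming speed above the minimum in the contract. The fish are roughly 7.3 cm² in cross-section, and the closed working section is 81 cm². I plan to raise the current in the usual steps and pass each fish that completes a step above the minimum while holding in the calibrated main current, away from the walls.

Yes, it is. Your blockage is 7.3 / 81, or 9%, which would matter if you had to state how fast these fish can swim. At 9%, grass carp of that length fall nearly a quarter short of their critical speed at 2%, and most of the shortfall remains after the standard correction. For an absolute figure, you would size the section for about 2% or validate yours against one that large.

Your buyer only needs to know that a minimum is exceeded, however, and the tight section makes that harder to achieve. Whatever the reason for the lower performance, a fish that passes in your flume has passed a conservative test.

The way to get an undeserved pass would be for a fish to rest in slow water beside a wall. Your requirement that it hold in the main current already excludes that.

Use the flume you have, follow the agreed steps and temperature, and report each passing fish as exceeding the contract speed.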